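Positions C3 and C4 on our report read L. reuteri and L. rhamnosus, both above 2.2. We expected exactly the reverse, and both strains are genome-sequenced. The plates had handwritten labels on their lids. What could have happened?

Most likely the two cultures were swapped somewhere between the agar plates and the report. L. reuteri and L. rhamnosus give quite different spectra, and scores above 2.2 are strong identifications, so the instrument has almost certainly named what was on each spot correctly.

My first suspect is the lids. If both plates were open together, the lids could have gone back on the wrong bases, taking the names with them. Next comes reversed spotting or entry in the sample list, which is easy with neighbouring positions. Less likely, the plates were streaked from the wrong tubes, or the stocks were mislabelled after sequencing.

Compare the sample list with the spotting sheet first, as that takes a minute. Then have both original plates retested in duplicate at well-separated positions, opening one at a time. If they now match their labels, the error was in spotting or data entry. If they are still reversed, the plates carry the wrong names, through either the lids or an earlier mix-up.

On the same day, streak both strains from the freezer onto MRS and grow them anaerobically at 37 °C for 24 to 48 hours. If these identify correctly, your stocks are fine and you can discard the suspect plates. If they are also reversed, go back to the master vials and confirm them by 16S sequencing or a strain-specific PCR designed from your genomes.

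If another MALDI run is hard to get, grow each in MRS broth with a Durham tube. L. reuteri makes gas from glucose and L. rhamnosus does not, which separates them in a day or two.

Until it is settled, hold anything inoculated from those plates, and get a repeat result before changing the names on the report. In future, label the base of each plate before streaking, using a strain number, since "L. r." or a scribbled species name could be read as either organism.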